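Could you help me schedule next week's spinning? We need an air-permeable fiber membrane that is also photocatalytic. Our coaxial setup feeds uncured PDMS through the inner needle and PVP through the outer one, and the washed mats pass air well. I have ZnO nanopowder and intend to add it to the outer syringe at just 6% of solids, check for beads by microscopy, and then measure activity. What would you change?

Keep the ZnO out of both syringes. Even your modest shell loading can produce a practically airtight film after washing, and bead-free fresh fibers give no warning. Set the network before it meets any particles.

On Monday, spin plain fibers onto mesh at 100 °C and hold that temperature for 24 hours. On Tuesday, wash three times in ethanol, submerge in isopropanol containing 0.1–0.35 mg/mL ZnO, and graft for two hours with 365 nm light at 5 mW/cm². Rinse and dry. On Wednesday, confirm that air still passes before measuring activity.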